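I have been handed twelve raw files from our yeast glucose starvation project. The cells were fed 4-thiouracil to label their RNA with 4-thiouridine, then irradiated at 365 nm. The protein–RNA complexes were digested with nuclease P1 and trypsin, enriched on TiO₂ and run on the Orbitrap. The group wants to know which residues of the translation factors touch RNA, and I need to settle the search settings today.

Above all, I must include a single nucleotide carrying two phosphates: C9H12N2O11P2, +385.9916 Da. P1 leaves 5′-monophosphates, so my instinct was to enter just 4-thio-UMP minus H₂S, C9H11N2O8P, +306.0253 Da. I need both, because after this preparation the diphosphate can be the commonest adduct. Without it, I could lose my largest group of identifications and see no warning. It may come from dinucleotides breaking down, but intact dinucleotides have different masses and will not catch it.

Next I will run a wide pilot, adding the monophosphate extended by C, U, A or G (+611.0666, +612.0506, +635.0778 and +651.0727 Da), plus variants with extra HPO₃ (+79.9663 Da) or retained H₂S (+33.9877 Da). Only additions with convincing spectra will stay, since idle options invite false matches.

The adducts must be cleavable. Fragments might keep the whole adduct, its phosphate-loss products, the base (+94.0167 Da) or nothing, so I will pick the remnant set that gives the most spectrum matches at 1% false discovery rate. I will allow any residue to crosslink and permit at least two missed cleavages, as most crosslinked peptides are incompletely cut, especially when linked at lysine or arginine.

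Protein phosphorylation stays out of this search. Still, a phosphopeptide with the monophosphate weighs exactly as much as the plain peptide with the diphosphate, so I want several fragments showing unphosphorylated serine, threonine and tyrosine.

I will also request a parallel sample treated with lambda phosphatase, which acts poorly on nucleotides, and search separately for ordinary phosphopeptides to confirm that they drop. If the diphosphate persists, its extra phosphate belongs to the nucleotide. If it vanishes too, I should suspect phosphopeptides. Either way, each site needs its own fragment evidence.

The evidence for this adduct's dominance is narrow and its origin is unproven, so I will tally our own adduct distribution.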